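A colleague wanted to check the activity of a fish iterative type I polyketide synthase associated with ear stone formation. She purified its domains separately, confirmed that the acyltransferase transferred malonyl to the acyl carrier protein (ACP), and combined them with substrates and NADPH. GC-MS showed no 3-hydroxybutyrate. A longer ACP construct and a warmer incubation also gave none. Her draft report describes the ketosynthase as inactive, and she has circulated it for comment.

The conclusion is premature, because every attempt relied on an excised carrier. Such carriers can accept malonyl yet yield nothing with a healthy ketosynthase, whatever the linker or temperature. Free-standing *E. coli* holo-ACP belonged in the original assay. She should now compare both carriers at matched holo concentrations, confirming their loading and ketosynthase priming. Product that disappears with a catalytic cysteine mutant would overturn her verdict. Rescue is uncertain, since its precedent is avian. If both remain blank, she should question the ketosynthase fragment and assay the complete protein.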